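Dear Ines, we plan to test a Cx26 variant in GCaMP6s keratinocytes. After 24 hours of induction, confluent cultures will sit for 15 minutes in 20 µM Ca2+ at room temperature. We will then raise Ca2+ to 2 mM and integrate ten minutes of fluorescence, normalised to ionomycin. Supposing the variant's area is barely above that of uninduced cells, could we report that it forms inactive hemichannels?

Dear Paul, your measurement sits several steps downstream of the channel, and your pretreatment reaches all of those steps. When a living cell supplies much of a signal, conditions that favour the trigger can weaken the response to it. A small reading then has two explanations.

Here the trigger is Ca2+ entry, which low Ca2+ encourages by opening hemichannels. But in Cx26 keratinocytes, add-back gives only a brief spike at first. Most of the area comes from a broad wave peaking at 2–3 minutes, possibly released from internal stores. Preincubation at 20 µM can abolish that wave, so a working variant could look dead. I would not draw your conclusion.

Choose the starting concentration to keep the wave, even if a lower one opens more channels. Use 60 µM for the same 15 minutes, and run wild-type Cx26 alongside, with and without 100 µM flufenamic acid. The loss is known from just one line, so compare a few starting concentrations in yours. Unblocked wild type should show both the spike within 20 seconds and the later wave. Interpret a small variant area only under conditions where that control shows both.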